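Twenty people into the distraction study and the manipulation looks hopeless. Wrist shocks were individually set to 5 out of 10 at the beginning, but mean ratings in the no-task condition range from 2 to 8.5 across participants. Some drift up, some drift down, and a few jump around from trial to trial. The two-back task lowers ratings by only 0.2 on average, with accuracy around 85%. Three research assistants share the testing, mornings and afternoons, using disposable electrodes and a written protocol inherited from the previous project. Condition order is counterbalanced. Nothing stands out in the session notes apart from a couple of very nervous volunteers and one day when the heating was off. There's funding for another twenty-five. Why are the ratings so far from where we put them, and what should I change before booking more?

Most likely the calibration never found a stable 5. A single early ascent captures nervousness and unfamiliarity with the scale, and three assistants may run it differently. Habituation or sensitisation then adds drift, while poor electrode contact could explain the jumpy ratings. I wouldn't blame the heating.

Pause bookings and plot no-task ratings by trial, grouped by assistant. Ratings that miss from the start implicate calibration, gradual departures suggest adaptation, and differences between assistants suggest technique. Watch each assistant calibrate a colleague, comparing wording, skin preparation and placement.

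Then script the procedure. Fix the electrode position, tape the leads, support the wrist and check impedance. Give familiarisation shocks, run two ascents, and require four of five repeat shocks to be rated 4 to 6. Use short, alternating condition blocks so drift affects both equally, and recalibrate only between block pairs.

The distraction may still work. Stable differences between people cancel in a paired comparison, so check the confidence interval around that 0.2. Accuracy of 85% suggests engagement, but make sure shocks arrive during the task and ratings come after each block.

Pilot this on five people, and analyse the revised study separately from the first twenty. If ratings stabilise but the effect stays tiny, try an individually paced task, and check whether the remaining twenty would give adequate power.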